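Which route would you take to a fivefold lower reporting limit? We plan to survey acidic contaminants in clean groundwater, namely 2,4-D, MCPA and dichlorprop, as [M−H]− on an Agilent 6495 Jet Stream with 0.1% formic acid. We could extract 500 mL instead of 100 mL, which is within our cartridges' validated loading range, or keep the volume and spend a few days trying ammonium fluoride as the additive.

Best answer: Before concentrating more sample, it's fair to ask whether a habitual eluent is wasting signal. For some acidic analytes it is: most sartans, measured as [M+H]+ on your source, gain about an order of magnitude with 1 mM ammonium fluoride.

That unexplained gain depends on compound class, though, and all three of your targets are phenoxy acids in negative mode. For those, the two additives differ by only about 20–40% on this instrument, despite fluoride's reputation. Even a change in your favour would come nowhere near fivefold.

Five times the water puts five times the analyte in the vial, and your cartridges can take it. Extract 500 mL, keep the final volume and the formic acid unchanged, and validate the new limit as you normally would.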